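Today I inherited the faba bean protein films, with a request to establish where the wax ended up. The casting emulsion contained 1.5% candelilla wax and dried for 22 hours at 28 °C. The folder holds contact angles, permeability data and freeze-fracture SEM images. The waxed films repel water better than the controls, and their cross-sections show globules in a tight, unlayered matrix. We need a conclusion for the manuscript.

It is tempting to write "dispersed", but all I know is that some wax is inside. Metal-coated fractures show texture far better than composition, so I could be overlooking waxy margins. Contact angle cannot settle this, because roughness and lipid chemistry also change it.

What I need most is a stained section. I will add Sudan III to the wax before emulsifying and repeat the same drying schedule. Spare emulsion will stand at 28 °C for at least 22 hours, where a colored cream would be an early warning.

Next I will compare sections with the wax-free control under differential interference contrast at around 200×. I must inspect the dish edge too, as upward creaming does not rule out a bottom band. Each face then gets its own SEM survey, covering several fields at 1000–2500×.

Bands alongside globules will mean "partly stratified, with some dispersed wax". Stain throughout, backed by the surfaces, will mean "dispersed". The evidence for missed layers is narrow, so either is possible. Meanwhile, my draft will say that SEM resolved no layers but cannot exclude surface enrichment.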